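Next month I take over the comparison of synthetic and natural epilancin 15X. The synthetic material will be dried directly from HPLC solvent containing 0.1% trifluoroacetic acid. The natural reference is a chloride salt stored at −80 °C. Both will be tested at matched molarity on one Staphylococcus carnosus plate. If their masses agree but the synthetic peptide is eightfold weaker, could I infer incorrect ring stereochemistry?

The two samples reach the plate by different finishing steps. For an ionic substance, those steps determine its counterion, so even identical molecules may give different results.

My synthetic sample alone would contain trifluoroacetate, which makes this peptide look considerably less potent at levels the bacteria wouldn't otherwise notice. Neither the mechanism nor the fold change is established, so I couldn't say how much of the gap it explained. I might send the chemists off to repair a sound synthesis.

I need to compare chloride with chloride. I'll freeze-dry the synthetic peptide from 2 mM HCl at least three times, and only afterwards dissolve it in water and quantify it. If it still lags, I'll confirm trifluoroacetate removal by fluorine NMR before raising the question of stereochemistry.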